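Weeks of artificial chilling, followed by a greenhouse, can make wheat fail a test for the fungal disease bunt that it passes outdoors. I read that the long early cold probably weakens some resistances while helping the fungus. A breeder who trusts the indoor score throws away useful genes.

Heartworm larvae tell a similar story. Those raised in culture are paralysed by far less drug than those recovered from animals, probably because they are stunted and frail, though they wriggle normally. Doses chosen on them can miss the response of host-reared larvae altogether.

What I take from both is that artificial rearing can lower an organism's tolerance without advertising it. Now to my own job.

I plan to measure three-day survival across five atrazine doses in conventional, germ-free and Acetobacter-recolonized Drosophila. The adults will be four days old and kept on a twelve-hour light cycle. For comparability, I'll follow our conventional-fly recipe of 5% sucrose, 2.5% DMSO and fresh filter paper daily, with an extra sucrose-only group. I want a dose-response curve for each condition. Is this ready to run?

My germ-free flies are artificially reared too, like the indoor wheat and cultured worms, and the solvent is a challenge that every dosed vial carries. If they tolerate it less well, I'll overestimate atrazine's toxicity to them and conclude that microbes break it down. The match is only a pattern, and I can't borrow the remedy of returning to natural rearing, because germ-free flies are what I want to study.

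So the recipe has to change. DMSO at 2.5% can itself kill germ-free adults when conventional ones are fine, and no mechanism is known. My sucrose-only group would merely tell me why I had no usable curve. I'll start at 0.25% and rerun the conventional flies there for comparability. That needs 400× stocks, and I'll lower the top dose if its stock won't dissolve. Even 0.25% isn't proven harmless, and flies given Acetobacter tropicalis can fare worse on it than germ-free ones. I'll therefore pilot vehicle against plain sucrose in all three conditions, scoring the sexes separately.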